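A swab tube is meant to deliver viral RNA intact to the laboratory. Nasal enzymes travel with the RNA, however, and can digest it on the way. Collecting into proteinase K keeps it stable for days, probably by destroying those enzymes.

Frozen plasma also changes. Over months at −80°C, apolipoprotein F slips off low-density lipoprotein, so an assay of those particles understates what they once carried. In both cases, an unchecked process removes the very form being measured.

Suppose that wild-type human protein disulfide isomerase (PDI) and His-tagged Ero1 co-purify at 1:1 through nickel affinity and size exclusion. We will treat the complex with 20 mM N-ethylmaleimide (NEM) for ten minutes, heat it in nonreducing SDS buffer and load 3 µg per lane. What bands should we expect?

This sample, too, carries the means of its own breakdown, which will turn starting material into products unless disabled. The disulfide joining the partners corresponds to the RNA or the bound apolipoprotein. The counterpart of the nasal enzymes is PDI's resolving cysteine, the second in its active site. Apparently buried beyond NEM's reach, it attacks the bond as the protein unfolds. Shorter storage would therefore be no cure.

Expect strong monomer bands and a faint complex, perhaps only a sixth of the material, misleadingly suggesting noncovalent binding.

Calculate apparent linkage at equal loading as 1 − (nonreduced monomer intensity ÷ reduced monomer intensity), and treat it as a minimum. Beside it, run complex made with PDI Cys400 changed to alanine, which should migrate at the same position and be mostly linked. Report both values with the 1:1 ratio, since the mutation may also stabilise a normally transient bond.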